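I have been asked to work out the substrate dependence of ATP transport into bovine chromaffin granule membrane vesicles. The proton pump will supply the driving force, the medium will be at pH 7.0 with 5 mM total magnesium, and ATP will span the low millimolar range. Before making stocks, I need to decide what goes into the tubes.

The natural first move is to make one KCl buffer and vary only ATP. Here that would tangle two effects, because the best chloride concentration for uptake rises with ATP. Each point on my curve would sit a different distance from its own optimum.

Generous chloride won't rescue me. Beyond about 50 mM, ATP uptake is almost gone. The reason is unknown, but it isn't loss of membrane potential, and converting the pH gradient into potential doesn't bring uptake back.

So I need paired concentrations: about 5 mM KCl for 1 mM ATP, rising roughly linearly to 20 mM for 8 mM ATP. Potassium acetate can make up the salt difference.

I also need regeneration, and pyruvate kinase is out because a mere 20 µM or so of phosphoenolpyruvate costs half the uptake. I'll use 0.5 mM creatine phosphate with 10 units of creatine kinase per 0.5 ml. Millimolar sulfate and phosphate inhibit too, so I'll skip phosphate buffer and add magnesium as acetate. I will prepare a separate mix for every ATP level.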